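What does a low reading mean when the working layer may have come loose? In skin permeation tests, hydrogel microneedles must stay embedded to draw water and swell. Beneath a liquid drug reservoir, a loosely weighted array can escape from the skin, and a deliverable drug then appears impermeable.

In cell culture, adherent producer cells are often rinsed to remove a drug that represses production. Rinsed cultures tend to give smaller, less consistent harvests, probably in part because the cell sheet loses its grip. In each case, a failure of attachment can be mistaken for poor performance.

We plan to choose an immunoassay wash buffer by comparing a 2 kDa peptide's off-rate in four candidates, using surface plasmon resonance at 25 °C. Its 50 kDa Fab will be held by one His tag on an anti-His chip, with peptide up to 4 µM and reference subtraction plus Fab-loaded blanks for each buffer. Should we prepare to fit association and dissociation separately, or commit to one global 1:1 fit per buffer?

The Fab is our needle array or cell sheet, and its loss would resemble poor peptide retention. A 1% loss offsets roughly 25% of the maximum signal, so a good buffer could be discarded. Unlike a rinse, though, the disturbance cannot be omitted: antigen binding itself appears able to release the Fab, which is also why loaded blanks cannot compensate.

Prepare the separate fits, and use them if downturns or negative tails grow with concentration and reference binding is excluded. Without those signs, global fitting is adequate. Trim each association before it turns down, fit an exponential, and take ka from the slope of observed rate against concentration. Fit dissociation to R = A × exp(−kd × t) + offset, permitting a negative offset. This only approximates continuing loss, so if residuals curve or kd changes with the window, repeat with biotin capture before choosing a buffer.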